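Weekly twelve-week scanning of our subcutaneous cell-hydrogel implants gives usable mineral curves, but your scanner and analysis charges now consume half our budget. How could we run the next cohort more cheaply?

I'd cut down to five scans, at weeks 0, 2, 4, 8 and 12, and bring the routine analysis into your own lab. That removes about 60% of the sessions, and mineral usually changes slowly enough for you to keep the shape of the curve. Test this for free by reanalyzing your existing cohort using only those dates, or the nearest ones. If the group differences and area under the curve hold up, you can go ahead. If you miss the onset or a peak, move a scan to cover it.

For analysis, ask us to help set up one fixed workflow in Fiji with BoneJ or in 3D Slicer, both of which are free. Use a single phantom-calibrated threshold, blind the filenames, and check the results against a dozen scans we have already analyzed. You would then only need us for difficult cases.

You can also shorten each session. Capture all implants on a mouse in one acquisition, book the cohort as a block, and try a faster protocol at around 50 to 80 µm if total mineral is your main outcome. Compare it with the current protocol on a few implants first, because coarse voxels miss small, faint deposits. Ask us whether trained self-service, off-peak rates or a multi-mouse holder are options, and whether the billing method makes shorter scans worthwhile.

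If only the final amount matters, skip live imaging and scan the explants together in one holder, followed by a calcium assay or histology. That is usually cheapest, but you lose the individual trajectories. Plain radiographs can cheaply tell you when mineral appears, although they quantify it poorly. I wouldn't replace scans with separate harvest groups, since the extra animals often cancel the saving.

Keep your group sizes, baseline scan and phantom checks. Fewer scans also mean less radiation and anesthesia, so include concurrent controls rather than relying on the previous cohort.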